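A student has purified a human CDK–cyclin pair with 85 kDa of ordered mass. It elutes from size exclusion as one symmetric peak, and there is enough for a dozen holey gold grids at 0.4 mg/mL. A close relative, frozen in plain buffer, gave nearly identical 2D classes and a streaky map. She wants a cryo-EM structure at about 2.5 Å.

**What does the relative's map warn of?**

It suggests preferred orientation, probably from one face sticking to the air–water interface. Size exclusion cannot predict this, and tilting only partly compensates.

**What should she change?**

Before freezing, she should add 200 µM of a lysine-rich, 21-residue cryo-EM additive peptide resembling cyclin B1's amino terminus. This can permit high resolution at her present protein concentration.

**When should she start the main collection?**

Evidence for the additive is limited, so she should first refine at least 500 movies in 3D, confirming broad angular coverage and unstreaked density against a peptide-free control.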